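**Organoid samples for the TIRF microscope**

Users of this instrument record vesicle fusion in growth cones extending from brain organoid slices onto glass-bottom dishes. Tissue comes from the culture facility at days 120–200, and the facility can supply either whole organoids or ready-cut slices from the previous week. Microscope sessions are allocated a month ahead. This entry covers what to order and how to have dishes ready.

1. Order small, whole organoids. Last week's slices may never adhere after days afloat, and TIRF sees only structures right against the glass.
2. Book one cutting and plating session five days before imaging, to allow outgrowth. Start viral labelling 48 hours before cutting, so slices never wait for it.
3. Make dishes adhesive with overnight 0.1 mg/mL poly-D-lysine. Rinse, dry, coat with Matrigel for one hour at 37°C, and rinse with saline.
4. Support the tissue in 3% low-melt agarose and cut 200–250 µm sections in ice-cold buffered saline.
5. **Plate after only 1–3 hours in the incubator**, because freshness matters most. Use a wide-bore tip and add medium slowly to protect the tissue.
6. Keep rings with healthy edges. Necrotic centres commonly fall out, and the remainder still sprouts.
7. Feed and check attachment after two days. Stain a spare dish, since astrocytic processes can resemble neurites.

The tolerable delay has not been measured, so validate longer waits against fresh slices of the same batch.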